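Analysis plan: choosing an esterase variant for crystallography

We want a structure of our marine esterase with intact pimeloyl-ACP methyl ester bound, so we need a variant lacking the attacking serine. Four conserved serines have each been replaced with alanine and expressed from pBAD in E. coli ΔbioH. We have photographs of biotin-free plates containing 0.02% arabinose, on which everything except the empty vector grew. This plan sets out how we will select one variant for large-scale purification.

Every photographed plate contained inducer, although the selection demands only a few hundred biotin molecules per cell. An overproduced enzyme can sometimes supply that much without its nucleophile, so the photographs cannot exclude any serine.

We will first restreak the variants, wild type and empty vector on M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin, omitting arabinose. Parallel plates will contain either 0.02% arabinose or biotin in place of avidin.

Selection will rest on the uninduced plate, provided the wild type grows well and the vector does not. If the wild type needs inducer, we will use the smallest effective dose. A viable variant that fails here will be shortlisted, even if full induction rescues it.

We will then purify small batches, check folding, and compare activity with the wild type from 3 to 100 nM enzyme. Because crystallization involves concentrated protein and long incubations, even slight activity could destroy the ligand. Scale-up will proceed only after we confirm that the ester survives with the chosen variant under those conditions.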